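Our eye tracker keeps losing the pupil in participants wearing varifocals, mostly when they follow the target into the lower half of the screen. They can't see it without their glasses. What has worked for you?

The likeliest cause is that looking down puts the lens's reading zone, the rim or a reflection between pupil and camera. The most dependable fix is single-vision correction for your screen distance, using their own computer glasses or full-aperture trial lenses. This also removes varifocal distortion of the target's motion.

To check, watch the eye image as they look down. If glare covers the pupil, tilt the glasses slightly or move the illuminator. If the rim intrudes, reseat the glasses or raise the camera. If the eyelid drops, raise the monitor. Use a forehead rest too, since varifocal wearers tip their heads to focus.

Then reset the pupil threshold, recalibrate and validate the bottom corners. Failing that, keep the target within the area that tracks reliably.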